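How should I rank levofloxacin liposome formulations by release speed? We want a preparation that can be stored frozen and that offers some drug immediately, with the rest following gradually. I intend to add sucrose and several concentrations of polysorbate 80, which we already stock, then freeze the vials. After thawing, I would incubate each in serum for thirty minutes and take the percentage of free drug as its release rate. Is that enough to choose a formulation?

Your surfactant goes in before the freeze, and that affects both which one to use and what your reading means. In bench experience with ciprofloxacin liposomes, polysorbate 80 leaves agglomerated lipid after thawing despite sucrose. Polysorbate 20 and Brij 30 thaw clear, but they mainly add a burst of free drug, while freeze-thaw roughly halves early release of what stays inside. A single reading lumps these together, so a formulation with a large burst can seem fast.

That behavior is known in vitro for ciprofloxacin in 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol vesicles frozen once. With a different drug, you need a test-freeze.

1. Start from the ciprofloxacin recipe, which is 12.5 mg/mL drug and 90 mg/mL sucrose at pH 6.0. Keep sucrose to lipid at about 4:1 by weight, since at 2:1 those liposomes cloud soon after thawing.
2. Replace polysorbate 80 with 0.05% and 0.1% polysorbate 20. These free about a tenth and a fifth of ciprofloxacin, respectively. Mix and equilibrate for thirty minutes.
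3. Freeze 1 mL aliquots in liquid nitrogen. Keep unfrozen controls, and freeze controls without surfactant too.
4. Thaw at room temperature and vortex. Look for deposits or clouding immediately and thirty minutes later.
5. Measure free drug after thawing, because a measurement before freezing would miss most of such a burst. Assay promptly, as ciprofloxacin preparations can grow crystals outside the vesicles within a day.
6. In 50% serum at 37°C, measure percent free drug at zero minutes (R0) and thirty minutes (R30).
7. Report R0 as the burst and 100 × (R30 − R0)/(100 − R0) as the rate. The latter is the percentage of initially encapsulated drug that escapes in thirty minutes.

Rank speed by that corrected rate, and choose a formulation that stays clear, supplies the immediate dose you want, and releases the remainder slowly enough.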